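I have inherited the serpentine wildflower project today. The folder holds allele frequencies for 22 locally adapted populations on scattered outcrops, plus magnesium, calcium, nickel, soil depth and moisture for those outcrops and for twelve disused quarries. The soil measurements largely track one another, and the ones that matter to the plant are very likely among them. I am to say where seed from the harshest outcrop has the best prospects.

My instinct is one latent factor mixed model containing everything, but 22 populations cannot cleanly untangle these soil properties. Noisy coefficients would probably hurt more than counting shared effects twice. So I will fit each standardized property alone, then stack the five effect vectors as columns of B, with L SNP rows. Each quarry gets the offset dᵀBᵀBd/L, where d is its scaled difference from the source, and the lowest ranks first. Since the benefit lacks field confirmation, I will check stability by omitting populations one at a time.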